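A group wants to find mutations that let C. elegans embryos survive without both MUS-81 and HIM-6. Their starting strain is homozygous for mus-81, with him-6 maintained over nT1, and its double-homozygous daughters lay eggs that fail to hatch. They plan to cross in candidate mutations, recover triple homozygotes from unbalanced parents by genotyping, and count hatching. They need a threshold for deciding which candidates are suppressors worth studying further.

Most people would take zero as the baseline and call any hatching suppression. To see why that fails, write measured viability as V(g, r), where g is the mother's genotype and r is the stock route that produced her. The proposed difference splits into two terms:

V(triple, new) − V(double, nT1) = [V(triple, new) − V(double, new)] + [V(double, new) − V(double, nT1)].

Only the first bracket measures suppression. The second need not vanish, because a parental balancer can affect homozygotes that no longer carry it. With hT2 in place of nT1, expect nearly a fifth of this double mutant's eggs to hatch. An inert candidate could therefore look like a rescuer, however many eggs were counted.

Remove the second bracket by deriving doubles and triples identically, preferably from mus-81/hT2; him-6 stocks. Score hatched over laid eggs from first-generation non-green daughters of green mothers. Call suppression only when the confidence interval for triple minus matched double lies above zero.

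The route effect is unexplained and may partly reflect background, so verify the baseline with a second allele and by propagating and genotyping unbalanced doubles.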